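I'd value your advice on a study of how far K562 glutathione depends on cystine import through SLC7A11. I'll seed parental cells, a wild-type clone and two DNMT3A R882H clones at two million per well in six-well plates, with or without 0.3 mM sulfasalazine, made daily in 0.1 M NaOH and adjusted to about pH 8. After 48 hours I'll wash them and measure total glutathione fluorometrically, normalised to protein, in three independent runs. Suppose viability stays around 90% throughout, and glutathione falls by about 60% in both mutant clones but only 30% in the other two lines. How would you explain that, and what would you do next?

Using sulfasalazine to probe cystine dependence assumes that cells obtain much of their cysteine through SLC7A11 and turn over glutathione during treatment. Proliferating K562 cells in ordinary medium without added thiols fit those assumptions, and 0.3 mM is a conventional inhibitory concentration.

General toxicity could lower glutathione, but 90% viability and protein normalisation leave little room for it to explain a 30-point gap. Sulfasalazine also has other targets, including NF-κB signalling, but these would have to deplete glutathione strongly and preferentially in both mutants. Reduced cystine supply is the more direct explanation.

The fluorometric assay assumes an optically clear extract, whereas sulfasalazine is yellow and can absorb excitation light. Washing removes most of it, however, and the residue is unlikely to suppress fluorescence so differently between related lines.

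The likeliest reading is that the R882H clones depend more on SLC7A11-mediated import to maintain glutathione, through faster consumption or less alternative cysteine supply. Agreement between two mutants, with the wild-type clone matching parental cells, argues against a cloning accident. The next step is to test rescue with roughly 50 µM 2-mercaptoethanol, which bypasses the transporter, and reproduce the difference with SLC7A11 knockdown. Comparing baseline glutathione, cystine uptake and transsulfuration would then help separate greater demand from poorer supply.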